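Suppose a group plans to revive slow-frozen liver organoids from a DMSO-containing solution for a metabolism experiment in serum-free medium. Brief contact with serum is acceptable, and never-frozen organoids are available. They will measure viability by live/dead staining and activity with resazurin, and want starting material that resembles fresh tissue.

Most people would thaw straight into culture medium and count survivors. But a count averages surface and core, and in cartilage microtissues that transfer kills surface cells while the average stays fairly high. Liver organoids might suffer likewise, so make the change gradual. At 37 °C, wash each millilitre in 10 mL of DMSO-free 90% fetal bovine serum, soak five minutes apiece in 50% and 10%, then rinse serum-free. Compare both routes with fresh organoids, imaging surfaces confocally. If direct transfer matches fresh in survival and activity, keep it. If it falls short, wash stepwise.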